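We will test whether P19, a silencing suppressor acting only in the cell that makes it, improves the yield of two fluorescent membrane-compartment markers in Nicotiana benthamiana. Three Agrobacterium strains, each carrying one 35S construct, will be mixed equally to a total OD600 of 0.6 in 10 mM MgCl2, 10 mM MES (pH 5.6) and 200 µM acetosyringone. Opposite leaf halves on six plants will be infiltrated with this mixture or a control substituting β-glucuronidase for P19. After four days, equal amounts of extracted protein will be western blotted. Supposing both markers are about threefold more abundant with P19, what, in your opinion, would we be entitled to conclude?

You could conclude that P19 raises the yield of both markers about threefold under these conditions, provided the effect is consistent across plants.

Separate strains might seem likely to deliver P19 and the markers to different cells. However, at an OD600 of 0.2 each, bacteria far outnumber the leaf cells, which readily accept several T-DNAs, so most marker-expressing cells should also make P19. Any that miss it would dilute the benefit and could not create it.

The paired leaf halves control for plant and leaf differences, while β-glucuronidase matches the bacterial load and the extra 35S construct. Reduced silencing is the expected explanation, and including P19 is justified.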